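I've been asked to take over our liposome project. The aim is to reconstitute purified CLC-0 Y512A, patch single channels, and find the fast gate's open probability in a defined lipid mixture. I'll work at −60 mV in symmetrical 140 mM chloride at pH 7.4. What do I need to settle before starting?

Y512A is what catches my eye. In oocyte patches under these conditions, it still closes both pores often, sometimes briefly enough to mimic fast gating and depress the estimate. That's probably slow gating, though another closed state per pore might contribute. Liposomes need checking, so I'll plot zero-current durations, looking for a tail beyond the expected 10 ms component.

I'll request C212S. With either protein, my workable starting rule will be to discard zero-current events over 50 ms, then divide the two-pore time plus half the one-pore time by the total remaining.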